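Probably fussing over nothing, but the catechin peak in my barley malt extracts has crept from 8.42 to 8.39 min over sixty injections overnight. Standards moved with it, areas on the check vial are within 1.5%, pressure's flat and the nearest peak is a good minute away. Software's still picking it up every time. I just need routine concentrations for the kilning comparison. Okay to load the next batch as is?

Yes, load it as is. A shift of 0.03 min over sixty injections is under 0.4%, which is ordinary drift, and your standards and check vial show that identification and quantitation are holding. Make sure there's enough mobile phase for the run and keep the check vial at its usual interval.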